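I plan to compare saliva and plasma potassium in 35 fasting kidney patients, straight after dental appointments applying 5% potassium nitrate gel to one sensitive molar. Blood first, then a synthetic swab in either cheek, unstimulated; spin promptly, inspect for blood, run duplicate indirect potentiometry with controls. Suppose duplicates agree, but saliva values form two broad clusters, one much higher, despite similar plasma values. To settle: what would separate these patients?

Your electrode responds to potassium whatever its source, and you have just put a concentrated source in the mouth. A 5% potassium nitrate gel contains about 500 mmol/L, against roughly 20–30 mmol/L in saliva. Just 50 µL in a 1 mL sample would about double the reading without measurably changing plasma. Unstimulated saliva mixes poorly across the mouth, so a swab beside the treated molar can collect much more residue than one opposite. Duplicates would agree because they share the contamination.

Differences in flow or glandular secretion are possible, but would more likely give a continuous spread. Bleeding is a poor explanation, since enough lysed blood to double the potassium would be obvious. Even with identical salivary physiology in every patient, swab placement could produce your two groups.

The likeliest separator is therefore whether the swab sat on the same side as the treated tooth, with the amount of leftover gel broadening the clusters. Record both sides and check the high samples for a large nitrate excess to confirm it. For the plasma comparison, collect before the gel goes on or on another day, because even the opposite cheek may be somewhat contaminated.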